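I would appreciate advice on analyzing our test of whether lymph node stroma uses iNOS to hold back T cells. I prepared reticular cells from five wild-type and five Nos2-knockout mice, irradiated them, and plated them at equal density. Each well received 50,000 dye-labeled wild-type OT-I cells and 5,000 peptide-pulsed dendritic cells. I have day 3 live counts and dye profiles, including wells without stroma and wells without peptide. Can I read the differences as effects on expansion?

Yes, you can. Irradiation combined with iNOS deficiency becomes a concern in living marrow recipients, whose inflamed nodes may fail to collect lymphocytes from the blood. A low count can then reflect how few precursors arrived. You pipetted the same number of T cells into every closed well, so recruitment plays no part in your counts.

Proceed with a standard proliferation analysis. Gate on live OT-I cells and locate the undivided peak using the wells without peptide. Calculate the absolute count and division index for each well, then average replicate wells so that each stromal donor contributes one value. Express these relative to the stimulated wells without stroma from the same run, and compare genotypes, using a log scale for counts and reporting confidence intervals. Read the dye profiles alongside viability to distinguish slower division from greater death.

More division on knockout stroma would support iNOS-dependent suppression. Describe it as a finding in culture, since the effect in a well may be stronger than in a node.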